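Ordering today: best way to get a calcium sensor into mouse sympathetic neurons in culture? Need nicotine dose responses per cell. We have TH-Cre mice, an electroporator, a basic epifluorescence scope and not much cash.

I'd order a dye, Fluo-4 AM, plus Pluronic F-127 and anhydrous DMSO. It's cheap, works with a GFP filter set and labels nearly every cell. Neurons in superior cervical ganglion cultures are almost all noradrenergic and easy to recognize, so TH-Cre adds little.

- Load at 2 µM with 0.02% Pluronic in HEPES saline for 30 minutes at room temperature, then wash and wait 20 minutes.
- Image at 2 to 5 Hz with dim light, and calculate background-subtracted dF/F for each soma.
- Try 1, 3, 10, 30 and 100 µM nicotine, perfused for 5 to 10 seconds with 3 to 5 minute washes to limit desensitization. Gravity-fed syringes are fine.
- Repeat a middle dose to check rundown, then finish with 50 mM KCl to confirm healthy neurons. Run one coverslip with ionomycin at the end to check that your top doses aren't saturating the dye.

Cal-520 AM is worth a little extra if you record warm or for long periods, because it leaks less. Fura-2 is better for comparing resting calcium, but needs 340/380 nm excitation. If you need the same cells over several days, use a Cre-dependent GCaMP AAV and allow one to two weeks for expression. Electroporating a GCaMP plasmid before plating is cheaper, but costs you many neurons.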